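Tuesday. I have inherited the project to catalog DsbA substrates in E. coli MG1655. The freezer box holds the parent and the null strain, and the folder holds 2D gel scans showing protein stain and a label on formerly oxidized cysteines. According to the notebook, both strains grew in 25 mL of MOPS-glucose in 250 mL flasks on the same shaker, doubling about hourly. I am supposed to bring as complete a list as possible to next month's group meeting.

Each spot on these scans records a balance between synthesis, which supplies reduced protein, and oxidation by any available route. In a well-aerated flask, that includes a route without DsbA, probably air itself.

For a stable protein, I can estimate the reduced fraction as oxidation half-time / (oxidation half-time + doubling time). If background oxidation has a five-minute half-time, I get 5/65, or about 8%. A real substrate could therefore look almost normal in the null strain, shared shaker or not. I need cultures short of oxygen.

I will fill 15 mL screw-cap tubes right to the top with inoculated MOPS-glucose, close them tightly, and incubate both strains at 37 °C, with fresh flasks of each running the same day. I want little protein carried over from aerobic growth, so I will try a starting OD600 of 0.01–0.02, unshaken. That is a guess until I have a pilot curve from sacrificial tubes.

Harvest tubes stay shut until OD600 0.4, or earlier if the pilot levels off. Then 1.8 mL goes directly into 200 µL of ice-cold 100% (w/v) TCA for at least 20 minutes on ice, followed by blocking, reduction, labeling and gels.

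I will scale both signals to EF-Tu, GapA, AhpC and GroEL. Substrates contribute too much of the total label for it to serve as a reference. Next I will divide parent by null for label per protein, tube against tube and flask against flask. Anything repeatedly reaching 1.5-fold gets checked for envelope location and conserved cysteine pairs. Missing spots get a look too, in case they were degraded.

The evidence for this comes from one strain background, so OmpA is my test. It should stay oxidized in the parent and lose the most label in the sealed null. Failing that, I will examine air pockets, medium and handling. My slides must also say that these tubes are not strictly anaerobic, change metabolism, and cannot establish a requirement in air.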